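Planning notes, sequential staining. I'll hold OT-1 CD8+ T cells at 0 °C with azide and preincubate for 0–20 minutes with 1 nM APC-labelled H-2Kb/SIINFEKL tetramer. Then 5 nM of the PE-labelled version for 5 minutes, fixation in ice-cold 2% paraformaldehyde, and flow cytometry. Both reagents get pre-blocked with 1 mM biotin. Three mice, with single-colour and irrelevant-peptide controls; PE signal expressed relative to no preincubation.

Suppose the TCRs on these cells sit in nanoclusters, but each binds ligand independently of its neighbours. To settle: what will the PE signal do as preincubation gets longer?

Let's draw a patch of TCRs and add the APC tetramer. The longer it sits there, the more receptors it occupies and the fewer remain for PE. That competition logic comes from simple ligands binding a fixed pool of sites. It assumes that the sites stay put, that their number is constant, and that the first ligand offers the second nothing to hold. We have multivalent ligands on living cells, so we should check those assumptions.

Could the first tetramer gather TCRs into larger clusters and raise the avidity of the second? To produce a rise, it would have to bring together enough unoccupied receptors to outweigh those it takes away. But a tetramer reaches only two or three nearby TCRs, and the ones it gathers are the ones it occupies. Larger rearrangements rely on signalling, actin and membrane mobility, which are strongly suppressed at 0 °C with azide, as is internalisation. Existing nanoclusters already allow multivalent binding, and that advantage is present at time zero too. Any gain should be small.

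Could the two reagents link through spare streptavidin sites? The 1 mM biotin closes that route. We might also get energy transfer from PE to nearby APC within a cluster, but that would dim PE as APC accumulates, steepening a decline without creating a rise.

With independent binding, then, we expect PE to start at 100% and fall gradually as preincubation lengthens, levelling off as APC binding approaches equilibrium. Because 1 nM is probably subsaturating, the fall may be shallow, or nearly flat if occupancy stays low. We expect no early rise above the no-preincubation value, since clustering alone doesn't make a free receptor bind better when its neighbour is occupied.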